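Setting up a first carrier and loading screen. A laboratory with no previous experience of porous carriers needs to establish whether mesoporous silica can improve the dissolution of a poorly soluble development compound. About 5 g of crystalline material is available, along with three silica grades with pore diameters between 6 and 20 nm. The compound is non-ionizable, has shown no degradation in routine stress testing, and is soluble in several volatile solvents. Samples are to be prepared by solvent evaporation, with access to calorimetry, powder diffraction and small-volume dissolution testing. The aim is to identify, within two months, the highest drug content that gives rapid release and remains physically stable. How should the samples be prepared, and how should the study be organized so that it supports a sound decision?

Screen all three grades at 15, 25 and 35% drug by weight, then refine around the best. Nine 500 mg batches consume about 1.1 g of compound, leaving enough for controls and confirmation.

Dry the silica overnight at 120 °C. Choose one good solvent, such as ethyl acetate, dissolve the drug and add the silica. As your compound tolerates heat, rotary evaporate at the atmospheric boiling point (77 °C for ethyl acetate), vented, until no liquid is visible. Cool evaporation under vacuum can leave crystals and understate the usable loading, probably because the drug precipitates before entering the pores. The benefit may vary by compound, so make one extra batch at 40 °C under vacuum for comparison. Alternatively, add concentrated solution in dichloromethane or acetone in portions below the pore volume, mixing and evaporating between additions. Then vacuum dry at 40 °C, sieve gently, and check assay, purity and residual solvent.

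In weeks one and two, run diffraction, calorimetry and triplicate dissolution against crystalline drug and physical mixtures, which also establish detection limits. Use equal drug doses under both sink and non-sink conditions, sampling from 5 to 120 minutes. Set criteria beforehand, such as no detectable crystals and 80% sink release within 30 minutes.

In week three, with the evaporation temperature settled, refine the loading in 5% steps. Store the best candidates open and sealed at 40 °C/75% RH, and sealed at 25 °C, retesting after one, two and four weeks. Meanwhile, repeat the leading preparation at 2 to 3 g.

Choose the highest loading that passes reproducibly, backing off a few points if the next level fails, and continue storage to confirm it. If release is fast but precipitation follows, add HPMC or HPMCAS.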